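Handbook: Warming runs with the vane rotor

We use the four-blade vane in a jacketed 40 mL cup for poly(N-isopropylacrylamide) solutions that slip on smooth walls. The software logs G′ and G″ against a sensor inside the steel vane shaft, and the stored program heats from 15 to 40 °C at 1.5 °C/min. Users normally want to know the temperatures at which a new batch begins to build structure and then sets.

1. Run fresh portions at 0.2, 0.5, 1 and 1.5 °C/min before trusting the stored program. Heat reaches the shaft through the liquid, so the sensor may trail the sample and make transitions read too low. Fresh portions matter because associations dissolve slowly.

2. Plot the G′ upturn temperature against rate, and accept only the slow range where it stops moving. This step matters most. Go slower if no plateau appears.

3. Check the offset with a thermocouple in the liquid, clear of the blades. Reading minus sample temperature is roughly rate × (sample lag − sensor lag), so a sensor 40 seconds behind reads 1 °C low at 1.5 °C/min.

4. Record the upturn as a pre-gel onset, because chains can associate before the solution either gels or clouds.

5. Locate gelation with isothermal frequency sweeps, because the gel point is where tan δ = G″/G′ becomes independent of frequency.

The sensor explanation is untested, and laboratories report mixed results. Repeat steps 1–3 for each fixture, since even the error's sign can change.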